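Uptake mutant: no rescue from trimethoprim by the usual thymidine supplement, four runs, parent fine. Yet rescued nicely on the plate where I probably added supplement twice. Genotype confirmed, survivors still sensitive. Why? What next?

Most likely the extra thymidine got in by a second, less efficient route, so your mutant needs more supplement rather than being unable to use it. E. coli, for example, has both NupC and NupG. Still-sensitive survivors argue against resistance, but this is one plate with an uncertain dose.

Repeat it deliberately with 0, 0.5, 1, 2, 4 and 10 times the usual thymidine, at fixed trimethoprim, on both strains. Use one batch of defined or low-thymidine medium, equalise the added volumes, and include drug-free controls.

- If the mutant is rescued reproducibly at higher doses than the parent, a backup route is likely. Delete the remaining candidate transporter and complement the original mutation.
- Thymine could also be responsible, either present in the stock or released by thymidine breakdown, since it enters separately. Compare fresh and old stocks, and test thymine alone.
- If no dose rescues, suspect that the odd plate had too little trimethoprim, perhaps because the second addition replaced the drug. If you still have it, spot on a sensitive strain that cannot salvage thymidine, such as a tdk mutant. Growth would point to missing drug.

Use a small, washed inoculum, because carryover and lysed cells can supply thymidine. For now, describe the mutant as not rescued at the standard concentration, and report the dose needed for half-maximal rescue once you have it.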